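Until enough time has passed, a slow process and a failed one give the same reading. Observation periods inherited from well-behaved samples therefore tend to understate what others can do.

The ion channel polycystin-2 is an example. Frog oocytes given its mRNA seem to make no working channel within the customary two or three days. With plenty of mRNA and a week's incubation, they produce clear currents. Gradual build-up in the surface membrane is a possible explanation.

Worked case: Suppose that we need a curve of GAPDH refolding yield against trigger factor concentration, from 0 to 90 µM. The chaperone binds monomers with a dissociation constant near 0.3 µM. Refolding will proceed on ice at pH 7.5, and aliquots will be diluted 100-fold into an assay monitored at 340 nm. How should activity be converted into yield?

An observation period has to be chosen, and the obvious source is the quickest sample, native enzyme. Its first minute would be the equivalent of the oocyte's three days, ending before slower samples reveal themselves. Here the slowness comes from rebinding. Dilution leaves up to 0.9 µM chaperone, enough to occupy about three quarters of the monomers. Initial rates would fall increasingly short along the series, suggesting that folding had been blocked.

In fact, bound subunits can be nearly native and merely await assembly, which can take ten minutes or longer. Because this lag varies between samples, one later reading will not do. Pilot the highest concentration, reading every 10–15 seconds for an initial 30–60 minutes. Record each sample from mixing until its slope stops rising, and fit its own steepest sustained linear segment. With equal enzyme throughout, yield (%) = 100 × (sample slope − blank slope)/(native slope − blank slope). If substrate runs short first, report a lower bound.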